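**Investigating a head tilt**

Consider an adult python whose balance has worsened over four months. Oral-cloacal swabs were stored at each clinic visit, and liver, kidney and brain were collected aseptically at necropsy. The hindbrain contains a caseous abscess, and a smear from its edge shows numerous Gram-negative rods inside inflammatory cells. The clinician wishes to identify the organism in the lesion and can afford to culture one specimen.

Damaged brain is a poor culture specimen when the target is sunshinevirus in a python infected for months. Such cases call for a filtered swab selected by viral load, together with pooled liver and kidney.

This smear, however, shows bacteria within an active lesion, so the ordinary rule of sampling the diseased site applies. Send fresh abscess wall promptly for aerobic and anaerobic bacterial culture, and compare the growth with the smear. The stored swabs would mostly grow resident flora, and filtering would remove the very organisms being sought.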